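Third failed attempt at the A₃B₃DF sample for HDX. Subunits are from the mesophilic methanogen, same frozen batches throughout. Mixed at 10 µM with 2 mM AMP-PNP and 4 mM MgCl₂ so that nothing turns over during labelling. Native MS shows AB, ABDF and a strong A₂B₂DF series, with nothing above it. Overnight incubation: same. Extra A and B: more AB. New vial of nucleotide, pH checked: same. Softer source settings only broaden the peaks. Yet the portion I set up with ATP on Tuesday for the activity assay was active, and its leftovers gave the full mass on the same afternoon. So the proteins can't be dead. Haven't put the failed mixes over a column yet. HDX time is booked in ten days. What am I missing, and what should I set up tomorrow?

The likeliest culprit is having AMP-PNP present during assembly. A₂B₂DF is one AB pair short, but that needn't mean assembly requires hydrolysis. In the related F₁, AMP-PNP can leave the last pair out where ADP or ATPγS completes the ring. That may not hold for every F₁, let alone your A₁, so test it. The full mass from the ATP sample argues strongly against bad protein or harsh source settings. Assemble first and inhibit afterwards.

Tomorrow, repeat Tuesday's assembly conditions, aiming for 10 µM protein, 2 mM ATP and 4 mM MgCl₂, with parallel mixes using 2 mM ADP, 2 mM ATPγS and no nucleotide. Confirm the full mass, then isolate the ATP-assembled complex by gel filtration to remove free ATP and subcomplexes, which would muddy the HDX. Put 2 mM AMP-PNP with 4 mM MgCl₂ in the column buffer, since reconstituted rings can dissociate without nucleotide.

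Alongside, run one failed mix over the column, and desalt another portion into MgATP. A later peak from the first and full complex from the second would support stalled, recoverable assembly. A full-size peak from the first would suggest a fragile ring that breaks during MS.

Check the exchanged sample by native MS after an hour and again after your longest labelling time. Keep AMP-PNP and magnesium at the same concentrations in the D₂O buffer, and do a mock dilution this week to make sure the complex survives it.

If AMP-PNP itself destabilises it, use ATPγS throughout, provided it gives full rings and its slow hydrolysis is tolerable. Otherwise try MgADP, alone or with aluminium fluoride, on the assembled complex, bearing in mind that these report on different catalytic states.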